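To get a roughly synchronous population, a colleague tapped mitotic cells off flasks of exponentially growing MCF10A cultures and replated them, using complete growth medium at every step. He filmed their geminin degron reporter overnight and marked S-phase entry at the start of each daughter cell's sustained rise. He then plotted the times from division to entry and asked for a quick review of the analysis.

The analysis is sound. Synchronization is a concern for this readout when it is done by mitogen starvation, because released MCF10A cells begin detectable EdU incorporation about an hour after their first reporter rise. His cells were collected during active growth and had mitogens throughout, so they are cycling cells, in which the rise and the start of replication roughly coincide. Adding an hour would make his estimates late. He should keep onset minus division time as his measure, describe how he detected onset, and use the plot as drawn.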